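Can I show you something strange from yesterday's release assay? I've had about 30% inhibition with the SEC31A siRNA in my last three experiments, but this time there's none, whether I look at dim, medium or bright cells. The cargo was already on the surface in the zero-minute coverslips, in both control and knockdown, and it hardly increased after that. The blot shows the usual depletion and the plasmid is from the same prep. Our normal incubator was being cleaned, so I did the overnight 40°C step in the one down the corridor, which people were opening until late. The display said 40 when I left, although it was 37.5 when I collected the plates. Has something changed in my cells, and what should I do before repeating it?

Your cells are probably fine, and the incubator is the likely culprit. Assuming this is ts045 VSVG, it needs about 39.5 to 40°C to stay in the ER, and at 37.5°C a good deal folds and escapes. Surface cargo at time zero in both conditions says it leaked out before you started. With hours to travel, even the knockdown cells would catch up, leaving little to release and no difference at any expression level. I'd record this as a failed temperature block, which doesn't count against your three earlier results.

Before repeating, go back to your usual incubator and check that it has recovered from cleaning. Leave a logger or a calibrated thermometer in a flask of water on the shelf you use, ideally overnight, since the display may not reflect the temperature of your plates. If you have to share, put a sign on the door and keep the plates at the back, on a prewarmed metal block.

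Handling is the other place cargo can escape, as coverslips cool within moments on the bench. Use medium warmed to 40°C, take out one plate at a time, and put the zero-minute samples straight into ice-cold buffer or fixative. A brief cooling would mostly give you Golgi signal, though, so it doesn't explain yesterday's surface staining well.

On the next run, include a spare control coverslip and check it before starting the release. You want a reticular ER pattern with essentially no surface stain. Then shift to 32°C with your usual time points, keeping the cells, plasmid and siRNA unchanged.

If you still see surface signal after a verified night at 40°C, look at the GFP or total cargo pattern. Cargo in the ER with a positive surface stain suggests that the antibody is getting into permeabilized cells, so stain live on ice before fixing. Only if it has truly escaped would I thaw a fresh vial and sequence the plasmid.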